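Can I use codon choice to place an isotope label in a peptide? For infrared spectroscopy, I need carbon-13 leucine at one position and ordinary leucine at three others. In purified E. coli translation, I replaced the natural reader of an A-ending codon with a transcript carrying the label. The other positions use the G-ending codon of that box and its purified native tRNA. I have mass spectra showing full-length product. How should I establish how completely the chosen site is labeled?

The isotope ratio at a codon reflects competition among all the tRNAs present, including mismatched ones. Your native tRNA can beat the weaker transcript through a third-position C:A pair (anticodon base first), diluting the label. Hyperaccurate S12 ribosomes reject G:A but still admit C:A, so they cannot fix this alone.

Make both tRNAs as transcripts to even the contest, and use those ribosomes too. Then measure each codon separately:

1. Charge the tRNAs separately with their respective leucines. Confirm equal charged amounts by derivatization, nuclease P1 digestion and mass spectrometry.
2. Translate one reporter per codon with about 5 µM of each tRNA for 30 minutes at 37 °C. Leave out free leucine and its synthetase, since recharging would scramble the labels.
3. Subtract natural isotope overlap between peptides within four daltons, then divide each corrected intensity by their sum.

The heavy share at the A-ending codon estimates your site's labeling, while that at the G-ending codon estimates stray labeling. Expect some crossover, and measure again if you change the tRNA ratio.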